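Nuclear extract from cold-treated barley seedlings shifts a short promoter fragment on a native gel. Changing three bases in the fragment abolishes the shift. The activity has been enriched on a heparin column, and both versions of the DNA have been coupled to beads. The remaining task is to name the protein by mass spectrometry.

One parallel pull-down can bury the factor among sticky proteins and leak some into the control. Bind twice instead. Incubate half the fraction with mutant beads, then move its supernatant to fresh wild-type beads. Take the other half through wild-type beads, then fresh mutant beads. Both halves are now precleared, and the control is depleted of factor. Elute the second beads and rank wild-type-enriched proteins by spectra and distinct peptides. Evidence for this design is limited, so confirm by gel shift that activity survives mutant beads and reaches only the wild-type eluate.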